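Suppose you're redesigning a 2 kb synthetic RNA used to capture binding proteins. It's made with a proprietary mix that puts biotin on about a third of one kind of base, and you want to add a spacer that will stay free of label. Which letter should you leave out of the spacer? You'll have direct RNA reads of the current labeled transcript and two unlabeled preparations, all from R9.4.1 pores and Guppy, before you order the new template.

Your design depends on naming the labeled base correctly. Add up mismatches by letter, and biotinylated cytidine shows up mostly at U, much as pseudouridine would. You'd remove U and still get biotin in your spacer.

So give every position its own rate, mismatches over matches plus mismatches. Normalize to that position in the unlabeled RNA, with subtraction as a reasonable first try. Now rank them. Which letter is enriched in the highest hundred compared with the lowest hundred? That's your candidate.

Why should a label on C disturb U? We know U is already the most error-prone base. The pore senses roughly five nucleotides at once, so perhaps modified C tips its U neighbors into error. Or perhaps biotin degrades the entire read, and U suffers most. Neither account is proven. The difference matters for locating labels, but you can choose your letter without settling it.

Ranking can mislead with 2′-O-methylation, and its record covers one heavily modified synthetic template. So confirm that a biotinylated cytidine standard returns C and that control against control shows no similar enrichment. If either check fails, use mass spectrometry. If both pass, leave your candidate out of the spacer.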